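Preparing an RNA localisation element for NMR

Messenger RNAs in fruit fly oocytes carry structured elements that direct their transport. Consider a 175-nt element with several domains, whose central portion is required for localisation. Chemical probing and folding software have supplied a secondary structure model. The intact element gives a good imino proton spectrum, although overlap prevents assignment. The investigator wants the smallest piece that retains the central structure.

Keep testing shorter pieces after one misfolds. Remnants of severed helices can probably capture other partners, so further deletion may restore native pairing. Cutting at modelled boundaries and stopping at the first failure misses these recoveries.

Record an intact reference, for example in 20 mM MES, pH 6.0, with 50 mM NaCl at 298 K, and keep those conditions. Shorten both ends in 10-nt increments down to the target region, allowing for nucleotides added for transcription. Then mix the primers to obtain unequal deletions. Score gains and losses: any clear new peak is suspect, and a reference peak seen in any shorter piece provisionally belongs to the core.

If a longer piece has extra peaks and its neighbour lacks core peaks, test every length between them with one end fixed. One residue can decide the fold, so even 2-nt steps are too coarse. Next try shortening the opposite end.

Confirm the shortest complete, clean match by imino NOESY overlay and a localisation assay. Experience with this approach is narrow and excludes magnesium, and matching spectra do not prove identical tertiary structure.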